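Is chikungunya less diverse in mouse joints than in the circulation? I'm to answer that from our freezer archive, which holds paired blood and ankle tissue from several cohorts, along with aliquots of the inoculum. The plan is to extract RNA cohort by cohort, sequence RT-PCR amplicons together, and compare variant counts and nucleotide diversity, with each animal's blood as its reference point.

Everything rests on the blood values, so those need checking first. Artificial meals of chikungunya in sheep blood can show a batch-specific excess of rare G>U calls, enough to triple or quadruple nucleotide diversity. It happens even with enzymatic fragmentation. I don't know that archived mouse blood behaves this way, but if it does, a simple paired comparison could invent a loss in the joint or hide a gain.

I'll begin with unfiltered calls and subsample blood and joint reads to the same depth. For each of the twelve substitution types, I'll sum the reads supporting minority calls of that type and divide by total coverage at positions with the starting base. G>U will appear as G>T in my files. Then I'll plot the twelve frequencies for every sample, grouped by tissue and extraction batch.

If G>U is similarly low throughout, the blood values stay as they are. If it stands out in one batch of blood against the other batches and the joints, that batch's diversity is suspect, and I'll note the frequency range of the extra calls. The plot won't tell me their source, so I shouldn't blame the freezer on this evidence.

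The workarounds are only things to try. For an artificial meal, the first choice would be an unaffected meal from the same stock. My closest equivalent is another aliquot of the same bleed that passes the comparison. The inoculum won't do here, because the virus has since replicated in the mouse.

Without a second aliquot, I'll exclude G>U in the affected range from both blood and joints, accepting that real G>U variants will go too. I'll report both measures with and without those calls, and call the joints less diverse only if the difference survives both analyses.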